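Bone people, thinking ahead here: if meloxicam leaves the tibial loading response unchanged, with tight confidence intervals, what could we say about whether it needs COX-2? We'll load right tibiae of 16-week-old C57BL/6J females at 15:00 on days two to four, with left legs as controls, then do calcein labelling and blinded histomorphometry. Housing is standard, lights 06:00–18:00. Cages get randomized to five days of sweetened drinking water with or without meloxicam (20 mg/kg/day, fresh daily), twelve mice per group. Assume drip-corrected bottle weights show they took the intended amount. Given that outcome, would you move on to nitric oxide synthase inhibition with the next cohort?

The drinking water delivers meloxicam, but it also ties dosing to when the mice drink, which is mostly in the dark. Loading at 15:00 comes nine hours after lights-on, and meloxicam's half-life in mice is only a few hours. Each loading bout could therefore fall near the daily trough.

Does that timing matter? Prostaglandin release begins within minutes of loading, and COX-2 inhibition beforehand is likely to matter more than inhibition after drinking resumes at 18:00. The early signal could already have been passed on by then.

Bottle weights establish daily intake, but cannot show afternoon exposure. Starting a day early helps little with a drug cleared so quickly. The dose is generous, and sweetener may encourage daytime sipping, so enough drug might remain. Inadequate inhibition is a risk rather than a certainty, but tight confidence intervals cannot exclude it, because consistently underexposed mice could give a very precise null.

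Could the other steps hide an effect? Sweetener, calcein and any anaesthesia for loading are shared by both groups, so they are unlikely explanations. Meloxicam could alter background bone formation, but the left legs account for that. It may also inhibit COX-1 at its overnight peak, though that would mainly complicate a reduced response.

As designed, the result would show that this drinking-water regimen leaves the response unchanged. It would leave the need for COX-2 open, and I wouldn't move to nitric oxide synthase on that basis.

Since you haven't started, give meloxicam or vehicle by injection 30 to 60 minutes before each bout. In a few satellite mice, confirm that blood drawn at loading time shows suppressed LPS-induced PGE2 production. If suppression is weak, adjust the dose before running the cohort. If it is strong and the loading response still holds, COX-2 activity around loading is probably dispensable in this model, and nitric oxide synthase becomes a sensible next target.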